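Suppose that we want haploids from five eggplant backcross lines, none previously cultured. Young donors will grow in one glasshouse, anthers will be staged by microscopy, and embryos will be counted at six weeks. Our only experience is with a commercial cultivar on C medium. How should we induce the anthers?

The candidates are new, while the available experience comes from something else. Borrowed conditions suit some candidates better than others, and make the rest look incapable. A bacterial mutant can likewise seem to have lost indole's protection against an antibiotic when it merely needs another dose.

Defaulting to C medium could therefore make us discard usable lines. For unknown reasons, some eggplant genotypes form only callus on its 2,4-D and kinetin, yet give direct embryos within a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. The evidence comes from one family, so try both media, with three replicates of 15 anthers per line on each. Score callus and embryos separately, and scale up each line wherever it gives embryos.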